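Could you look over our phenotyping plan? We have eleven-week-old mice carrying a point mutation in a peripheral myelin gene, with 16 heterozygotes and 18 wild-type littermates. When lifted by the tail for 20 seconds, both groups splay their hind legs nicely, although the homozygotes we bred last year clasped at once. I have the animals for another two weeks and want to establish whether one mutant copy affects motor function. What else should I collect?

Collect a longer recording before calling them unaffected. Mildly neuropathic mice can stay splayed for a minute or two and then gradually close, whereas most wild types remain spread for six minutes.

With ethical approval, film one continuous six-minute tail suspension per mouse, stopping for distress. Blind to genotype, measure the angle between the hindlimbs at 1–2 and 4–5 minutes. Your main comparison is the late angle in heterozygotes against littermates. These timings rest on one model at one age, so also plot each minute to check onset in yours.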